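Can a counting rule be applied perfectly and still give a biased count? In fluorescence imaging, mast cells with long-lived signals are relatively bright in unsensitized cultures, but dim in living skin, for reasons still unknown. A threshold borrowed from cultures can miss them. Any criterion modelled on familiar specimens risks losing a whole group that behaves differently.

**Exercise**

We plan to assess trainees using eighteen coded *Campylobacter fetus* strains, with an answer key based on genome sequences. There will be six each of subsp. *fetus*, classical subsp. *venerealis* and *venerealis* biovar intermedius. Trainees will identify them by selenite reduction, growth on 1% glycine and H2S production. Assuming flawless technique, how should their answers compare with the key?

**Solution**

Two of the categories are separated by just one fixed threshold, so strains lacking the expected response will be misplaced however carefully it is read. Inhibition by glycine stands in for brightness, and tolerant *venerealis* strains for the dim cells. Expect probably too many answers of *fetus*, chiefly at the expense of intermedius, which shares its other two reactions. Competent trainees could lose marks.

Growth at 1% does not prove subsp. *fetus*, because *venerealis* can withstand as much as 1.1%. Supply duplicate plates at several concentrations, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, counting blood in the final volume. This series is unvalidated, so first check that all your strains grow without glycine and only *fetus* grows above 1.1%. Then instruct trainees to require growth above 1.1% before answering "presumptive *fetus*".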